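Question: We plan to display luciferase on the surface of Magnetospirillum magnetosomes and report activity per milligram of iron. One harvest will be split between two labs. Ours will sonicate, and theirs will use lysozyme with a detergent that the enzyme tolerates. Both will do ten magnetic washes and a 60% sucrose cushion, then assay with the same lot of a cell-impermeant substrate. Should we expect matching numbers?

Best answer: Look at your denominator. It takes everything left after a separation and calls it product, so whatever travels with the product swells it. Seaweed chemists meet this when they weigh a calcium precipitate as alginate: other polysaccharides come down too, and the yield looks much better than it is.

Your fellow travellers would be intact bacteria. They are magnetic and full of iron, but your substrate can't reach their luciferase. Enzymatic treatment leaves around one cell in ten unbroken, so the other lab will probably report more iron and less activity per milligram. You could easily decide that their method recovers more particles but harms the enzyme.

Neither repeated washing nor 60% sucrose reliably removes whole cells, and magnetite may account for only 25–45% of the iron inside them. On paper, 90% lysis makes free magnetosomes look 25–45% more plentiful if cells are recovered as efficiently as particles, and less so otherwise. Have both labs sonicate for 20 minutes, cold and pulsed, and count cells before and after with a permeant DNA stain. Inspect the final material by electron microscopy, and reprocess any batch containing cells before normalizing to iron.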